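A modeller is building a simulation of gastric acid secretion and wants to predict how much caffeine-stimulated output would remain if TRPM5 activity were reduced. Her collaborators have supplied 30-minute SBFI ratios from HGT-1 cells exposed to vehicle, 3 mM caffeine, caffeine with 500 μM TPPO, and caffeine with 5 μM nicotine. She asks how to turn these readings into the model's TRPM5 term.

The term requires a comparison in which only TRPM5 changes. Each inhibitor reading instead equals baseline, plus the surviving caffeine response, plus the drug's own effect. One reading cannot determine those last two unknowns.

Neither drug's contribution is negligible. TPPO at this dose adds about one caffeine response, roughly doubling the total and making the fitted TRPM5 share negative. Nicotine lowers resting sodium, which masquerades as block. Estimating TRPM4's share with 9-phenanthrol fails through spectral overlap. Drug-only wells expose such effects, which may differ at other doses, but subtraction may still miss inhibition.

She therefore needs TRPM5 knockdown, checked by qPCR, with mock and non-targeting controls. Dividing by each group's own vehicle ratio accounts for its baseline, giving S = R(caffeine)/R(vehicle) − 1. The fraction lost is then F = 1 − S(knockdown)/S(control), and she should expect half or more.

F describes fluorescence after partial silencing. Converting it to sodium requires calibration, and predicting acid output requires secretion measurements in the same groups, where the loss may be only a tenth to a third.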